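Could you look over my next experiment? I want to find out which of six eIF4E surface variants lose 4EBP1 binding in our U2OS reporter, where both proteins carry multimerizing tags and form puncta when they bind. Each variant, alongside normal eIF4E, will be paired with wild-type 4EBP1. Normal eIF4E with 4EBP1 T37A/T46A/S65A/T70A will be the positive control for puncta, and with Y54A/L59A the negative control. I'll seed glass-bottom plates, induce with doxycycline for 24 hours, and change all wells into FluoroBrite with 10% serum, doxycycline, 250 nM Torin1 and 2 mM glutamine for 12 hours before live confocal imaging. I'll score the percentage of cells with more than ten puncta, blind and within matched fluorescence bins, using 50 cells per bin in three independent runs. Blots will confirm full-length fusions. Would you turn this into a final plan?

Wild-type 4EBP1 would normally be substantially phosphorylated in serum, which could make every eIF4E variant look like a nonbinder while the phosphosite mutant control still formed puncta. Your medium already deals with this, since 250 nM Torin1 should suppress that phosphorylation and remains present during imaging. Normal eIF4E with wild-type 4EBP1 will show directly whether it worked.

Twelve hours of Torin1 will reduce translation and may lower reporter levels, but the proteins have had 24 hours to accumulate, and matched fluorescence bins account for differences in abundance. Endogenous 4EBPs could compete for eIF4E, though your reference pair faces that competition too. Puncta driven by the tags alone would appear with Y54A/L59A, and the blots will catch truncations. Multimerization may conceal a modest loss of affinity, so retained puncta need not mean fully normal binding, but I am fairly confident the design will identify substantial losses.

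Run it as you have described. Seed the six variants and normal eIF4E, each with wild-type 4EBP1, alongside the two control pairs in glass-bottom plates. Induce for 24 hours, then change every well into FluoroBrite with 10% serum, doxycycline, 250 nM Torin1 and 2 mM glutamine for 12 hours. Image live in that medium with fixed confocal settings, and confirm full-length fusions by blot. Score 50 cells per matched bin blind, recording the percentage with more than ten puncta, and compare each variant with normal eIF4E within bins, treating the three runs as your replicates. Variants that consistently fall toward the negative control have lost 4EBP1 binding in this reporter.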